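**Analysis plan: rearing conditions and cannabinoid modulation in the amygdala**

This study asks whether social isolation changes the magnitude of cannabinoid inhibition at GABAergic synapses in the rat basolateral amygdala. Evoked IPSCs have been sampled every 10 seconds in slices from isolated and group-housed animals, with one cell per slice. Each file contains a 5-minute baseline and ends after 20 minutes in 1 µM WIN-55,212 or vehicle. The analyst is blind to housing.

We will use the standard plateau measurement, dividing mean amplitude over the last 5 minutes by the baseline mean after confirming that the response has stabilized. A mixed model will test the housing-by-drug interaction, with animal as a random effect. Retention of WIN in tissue would confound a subsequent drug test, for which a short, reversible screening exposure would be worth considering. These recordings end in WIN, so none of our estimates assumes recovery. No washout criterion is required, and sustained application suits our question about the size of inhibition.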